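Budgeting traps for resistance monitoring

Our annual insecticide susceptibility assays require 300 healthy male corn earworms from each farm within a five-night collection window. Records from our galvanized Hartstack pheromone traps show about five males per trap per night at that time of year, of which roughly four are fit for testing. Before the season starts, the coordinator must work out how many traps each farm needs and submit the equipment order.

Dividing the target by the historical yield gives fifteen traps per farm, but this builds an avoidable handicap into the order. Males apparently use brightness contrast as well as pheromone to locate a trap at night, and bare metal mesh is dull. Improve the traps and measure their yield before buying more.

1. Fit white cheesecloth over the cone and collector of several traps to make them stand out from the crop. Yellow is acceptable, but avoid gray, green or black. Use equal layers of one weave, fastened separately so the collector detaches, with entrance and funnel left open.
2. Group wrapped and bare traps in replicated blocks. Include white nylon cones if you might purchase them, because the evidence that wrapped wire beats them is limited.
3. Center identical lures in the entrances at the customary 1 to 1.5 meters. Keep foliage away and replace darkened cloth to preserve visibility.
4. Shift traps nightly through every position, so that good locations do not favor one design. Record total catch and healthy survivors.
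5. Express each catch as a share of its block's nightly total to allow for flight intensity. Estimate the gain, G, as the mean wrapped share divided by the mean bare share, and check it against raw counts. Always measure G locally, since it can be under 1.5 or several times that.
6. Calculate traps needed as M / (B × G × S × N), rounding up. M is the target, B the nightly bare-trap catch, S the usable fraction from wrapped traps, and N the number of nights. If G were 1.5 and S were 0.8, you would need 300 / (5 × 1.5 × 0.8 × 5) = 10 wrapped traps.
7. Allow spares, because flights vary and widely separated traps may show a different gain.
8. Label counts shared with growers as coming from wrapped traps, because spray thresholds based on bare ones need recalibration.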